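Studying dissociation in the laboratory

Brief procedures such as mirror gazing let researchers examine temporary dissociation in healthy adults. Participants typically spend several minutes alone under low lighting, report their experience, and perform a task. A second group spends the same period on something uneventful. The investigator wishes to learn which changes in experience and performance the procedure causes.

The result depends heavily on what that second group does. Scenic video is tempting because its content is emotionally neutral. Yet watching it passively in these surroundings deepens absorption and, at average or high trait dissociation, brings on depersonalization/derealization (DPDR). The experiment then compares two inductions and may miss a real effect.

A better choice is to occupy the mind. Present a factual article, such as popular art history, in identical surroundings for an identical period, and have participants read until told to finish. Expect some absorption but little DPDR. Video belongs only in an extra arm.

Assess trait dissociation on a separate day. Record DPDR and absorption separately at baseline, after the procedure and after a short, immediate task. Analyse each with a repeated-measures model of condition × time × trait, comparing reading with all inducing arms first and video with mirror gazing second.

This advice rests on limited work in students and is untested in patients. Always verify that control DPDR remains stable across trait levels before interpreting an absent group difference.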